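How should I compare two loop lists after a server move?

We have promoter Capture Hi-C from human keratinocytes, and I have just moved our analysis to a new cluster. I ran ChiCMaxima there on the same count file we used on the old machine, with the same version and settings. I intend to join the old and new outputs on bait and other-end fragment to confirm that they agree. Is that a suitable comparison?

Yes, use the exact join and expect every call to match.

That join becomes misleading when the lists come from separate libraries. Each samples ligation products sparsely, so a shared loop often lands on different fragments. Exact agreement can then be under 10% for ChiCMaxima or near 50% for GOTHiC, without the higher figure implying better loops. In that situation, you would choose a tolerance from nearest-call distances, often 20 kb, at the cost of resolving single enhancers. Labs report varying results with this, so you would test it on your own replicates.

Your two runs read the same count file. Nothing was sampled again, and smoothing and finding maxima should give the same answer from the same input and settings. Allowing nearby matches could hide the very installation problem you want to detect.

Join on bait and other end, then count the shared rows and those unique to each output. If any are unique, compare input checksums, annotation files and dependency versions. If none are, the new installation has reproduced this call set.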